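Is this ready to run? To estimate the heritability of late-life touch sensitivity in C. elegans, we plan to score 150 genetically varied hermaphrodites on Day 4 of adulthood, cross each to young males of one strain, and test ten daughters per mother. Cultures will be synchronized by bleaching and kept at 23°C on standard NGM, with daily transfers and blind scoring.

Nearly, but you require a quota of offspring from every elderly parent. When fertility is fading, a quota removes families from the analysis, and those that remain may be unrepresentative.

Your mothers will depend almost entirely on the males for sperm, and some may fall short of ten daughters. You would lose precision, and might describe only the animals that age best.

I would pilot one addition. Surprisingly, brief FUdR exposure can leave Day 4 hermaphrodites producing more progeny after mating than untreated ones do. Give 25 µM from 48 to 72 hours after bleaching, wash onto seeded, drug-free plates, and add Day 1 males after scoring at 144 hours. The evidence is narrow and the mechanism unknown, so include untreated and unmated controls, and check that the daughters' touch responses are unchanged. If more mothers meet your quota, pulse the whole cohort.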